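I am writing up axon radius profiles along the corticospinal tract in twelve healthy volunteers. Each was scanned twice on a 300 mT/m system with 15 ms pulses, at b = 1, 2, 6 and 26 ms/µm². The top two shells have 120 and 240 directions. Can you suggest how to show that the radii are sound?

The natural first move is to plot scan against rescan. Keep that as a benchmark, but two estimators can each repeat well and still contradict each other. Your shells provide two that the cylinder model requires to be equal.

Extract the spherical mean (SM) and spherical variance (SV) as b = 0-normalized norms of harmonic orders zero and two, fitting through order six under Rician noise. Average coherent segments to SNR 100 or better.

Form y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3), estimating parallel diffusivity D∥ from b ≤ 6. Each gives r = [ln(y₁/y₂)/(κ₂ − κ₁)]^(1/4), with κ = 7γ²G²δ/(48D₀). Use the proton γ, each shell's gradient G, δ = 15 ms and D₀ = 2.5 µm²/ms.

Look for no paired offset, and for Lin's concordance between estimators approaching that between scans. Otherwise, examine D∥, noise and dispersion. If the gap remains, publish both as effective MR radii. Neither is guaranteed free of glia, since SV discards somas but thick processes can lift both, SM usually further. That explanation is plausible but unconfirmed.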